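A competition gel assay is supposed to reveal whether a protein prefers one DNA sequence. The protein is offered a labelled target along with plenty of random DNA. Yet even a discriminating protein can lose its signal, possibly because many weak suitors outweigh a few strong ones.

More generally, the share that anything wins of a scarce partner depends on what else is present, and in what quantity.

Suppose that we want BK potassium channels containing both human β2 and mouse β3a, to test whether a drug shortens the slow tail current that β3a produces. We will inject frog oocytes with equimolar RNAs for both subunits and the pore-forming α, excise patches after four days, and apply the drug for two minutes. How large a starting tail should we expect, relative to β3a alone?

This signal, too, reports on just one of two contenders, and will shrink if the other takes their common partner. Read α for the protein, β3a for the labelled target and β2 for the unlabelled DNA. With little tail to shorten, an effective drug could be written off.

The comparison goes only so far, because β2 needs no numerical advantage. For reasons unknown, equal doses give essentially β2-like currents, although β3a works well alone and inactivates two to three times faster. Expect almost no tail.

Before applying any drug, hold β2:α near 1:1 and try β3a at 4-, 8-, 12- and 24-fold excess over β2. The lowest should restore about half the tail. Keep the same stocks and oocyte batch, follow the removal of inactivation by trypsin, and fit one shared factor turning injected ratios into effective ones. Use those corrected ratios to test for mixed assembly before attributing a drug response to mixed channels.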